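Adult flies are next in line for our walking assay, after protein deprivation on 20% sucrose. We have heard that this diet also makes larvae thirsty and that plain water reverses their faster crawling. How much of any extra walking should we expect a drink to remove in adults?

In foraging third-instar Drosophila melanogaster treated for 90 minutes, 15 minutes on water removes nearly all the extra speed, probably by relieving thirst. The amount in adults needs checking.

1. Measure drinking and yeast intake separately, because both needs may be present.
2. Split treated flies between water and fresh 20% sucrose for 15 minutes, beside equally handled fed flies, because handling or time could slow them.
3. Compare walking. Recovery only on water suggests water balance or sugar load, since both change.

Rely on the drink only for as much recovery as you measure in adults.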